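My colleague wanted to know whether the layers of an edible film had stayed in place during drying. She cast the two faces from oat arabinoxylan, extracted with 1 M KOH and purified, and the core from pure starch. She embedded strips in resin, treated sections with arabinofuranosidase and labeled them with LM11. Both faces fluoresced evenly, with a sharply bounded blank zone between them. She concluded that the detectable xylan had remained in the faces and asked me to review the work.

Her reading is sound. A blank zone after arabinofuranosidase can mislead in native cell walls, notably beneath the aleurone of differentiated oat grain. Xylan there stays hidden until the sections receive alkali, probably because it carries acetyl esters. Her polymer, however, was extracted in 1 M KOH, which has already removed such esters. The core was also cast from pure starch, so it contains no native walls to conceal xylan. Swelling and alkali treatment would have no masking of that kind to undo, and they could dissolve the film.

She should finish with her usual procedure:

1. Cut cross sections from several independently cast films, and confirm in bright field that the core is present and free of folds or tears.
2. Digest with arabinofuranosidase as before, keeping a neighboring section in buffer. Arabinose side chains survive alkaline extraction, so this step remains reasonable.
3. Rinse in PBS three times for five minutes, and block with 1% BSA in PBS for 30 minutes.
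4. Leave the sections in LM11 in blocking buffer for at least one hour at room temperature and then overnight at 4 °C.
5. Rinse, add fluorescent anti-rat secondary antibody, rinse again and mount.
6. Include a section without primary antibody to establish background. Confirm that the signal disappears after xylanase, and also when the antibody is first mixed with wheat arabinoxylan.
7. Photograph everything at one exposure and overlay the fluorescence on the bright-field images.

If the controls behave and the fluorescent boundaries follow the cast layers, she can report that the film kept its layered structure, with no xylan detected in the core. No additional pretreatment is needed.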